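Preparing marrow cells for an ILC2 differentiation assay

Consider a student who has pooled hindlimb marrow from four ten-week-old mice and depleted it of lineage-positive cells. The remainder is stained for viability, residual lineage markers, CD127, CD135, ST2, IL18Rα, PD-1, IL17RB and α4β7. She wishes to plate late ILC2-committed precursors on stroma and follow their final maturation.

The staining pattern arises from staggered changes during development. Gain of IL17RB accompanies a decline in α4β7, and PD-1 loss follows. IL18Rα is retained throughout commitment, declining only after ST2 is acquired. Consequently, both α4β7⁺ and IL18Rα-low gates miss most late precursors.

Sort live singlets as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, accepting every level of α4β7. Because support for this sequence remains limited, verify that the collected fraction is low for α4β7 and produces mainly CD25⁺ ICOS-high ILC2s in culture.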